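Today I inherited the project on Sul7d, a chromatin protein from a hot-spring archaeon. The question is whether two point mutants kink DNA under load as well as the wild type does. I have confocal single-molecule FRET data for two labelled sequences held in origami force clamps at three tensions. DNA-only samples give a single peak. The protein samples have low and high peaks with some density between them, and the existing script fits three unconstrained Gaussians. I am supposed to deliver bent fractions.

I am tempted to call the middle density a partial kink. But such density can arise only when protein and origami are together, so neither the clean DNA-only samples nor a good fit settles it.

What I need most is protein on the same labelled DNA without the carrier. I will measure free duplex and origami, each with and without protein, matching buffer, concentrations and burst selection. The duplexes will locate the unbent and bent peaks for every sequence and variant. I will also cut the spring strand to make a zero-force origami, separating the carrier from the tension.

Then I will compare the middle density across forces, sequences and variants. If it appears on the duplex, or changes systematically with force or variant, I must leave its area free and look into dye effects, a real intermediate or fast exchange. Exchange would need dwell times comparable to or shorter than a burst.

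If it is missing from the duplexes but runs through the origami series, including zero force, I will treat it as carrier-associated background. Protein-free histograms then get one Gaussian. Origami histograms with protein get unbent and bent Gaussians plus a middle one of fixed area, chosen from normalised histograms with well-separated outer peaks. Dropping that component could distort the main peaks, and letting it float could swallow real signal.

My bent fraction is f = A_bent/(A_bent + A_unbent). Counting a background fraction m as bent would add m(1 − f), flattering the weakest mutant most.

Finally, I will check that one area gives acceptable residuals everywhere, then vary it plausibly to see whether the ranking holds. A real bent peak could overlap the background, so I will discard nothing by position and will flag overlapping areas as less certain. I will report the component and controls without calling it a bending state. Its cause is unknown, and only my controls can justify setting it aside.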